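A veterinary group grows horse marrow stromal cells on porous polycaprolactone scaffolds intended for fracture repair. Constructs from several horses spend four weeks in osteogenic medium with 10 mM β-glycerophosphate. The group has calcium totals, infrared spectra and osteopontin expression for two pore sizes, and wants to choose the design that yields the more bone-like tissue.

The natural first choice is the scaffold holding the most calcium. To see why that can mislead, follow the phosphate.

Between feeds, free phosphate equals the starting amount, plus release, minus deposition and uptake. Release from β-glycerophosphate depends mainly on total alkaline phosphatase activity, so it can differ with horse, cell number and culture age, and every feed interrupts its accumulation. A scaffold retaining more cells can thus receive a larger dose. In human cells phosphate itself shifts osteopontin, so expression may be confounded as well.

Deposition depends roughly on total calcium multiplied by total phosphate. Above about 5.5 mM², precipitation is possible, though matrix inhibitors give some leeway. At 2 mM calcium, a product near 8 suits human monolayers, while one near 20 risks spontaneous precipitate. We should therefore eliminate the release term, keep the product moderate, and test composition.

1. Titrate 0.3 M dibasic sodium phosphate with 0.3 M monobasic to pH 7.4, about four to one, and sterile-filter.
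2. Omit β-glycerophosphate. Add 10 mL of stock per liter of low-glucose DMEM with 10% serum, supplying 3 mM. Bracket this with lower and higher doses, because horses and scaffolds require retitration.
3. Start with 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. Renew twice weekly for 28 days, preparing medium each week.
4. Include cell-free scaffolds, plus induced constructs lacking added phosphate for RNA.
5. Wash and fix using Tris-buffered saline. Mince into 1 M hydrochloric acid, extract for 48 hours at 37 °C, and centrifuge.
6. Quantify calcium with o-cresolphthalein complexone and phosphate with malachite green, reporting both and their molar ratio.

A ratio substantially under 1.63 points to precipitation that infrared may overlook. Bound ions contribute, so confirm the phase by X-ray diffraction. Even human results conflict between laboratories, so track phosphate in the spent medium before choosing a design.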